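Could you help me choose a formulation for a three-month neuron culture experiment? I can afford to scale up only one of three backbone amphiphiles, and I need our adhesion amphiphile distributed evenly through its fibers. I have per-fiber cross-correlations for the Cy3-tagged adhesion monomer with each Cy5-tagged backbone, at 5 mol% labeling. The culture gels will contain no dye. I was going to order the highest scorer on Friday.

Hold the order, because your winner may depend on dye placement. Even light labeling far from the β-sheet can give different means and distributions when Cy3 and Cy5 change places. Image each blend with the labels reversed, and disregard the image ranking if the order changes or the shifts approach the gaps between backbones. Then test unlabeled blends for circular dichroism that deviates from the mole-fraction-weighted pure signals, and for converging monomer deuteration rates in D2O by mass spectrometry. Buy the backbone that both of those tests favor.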